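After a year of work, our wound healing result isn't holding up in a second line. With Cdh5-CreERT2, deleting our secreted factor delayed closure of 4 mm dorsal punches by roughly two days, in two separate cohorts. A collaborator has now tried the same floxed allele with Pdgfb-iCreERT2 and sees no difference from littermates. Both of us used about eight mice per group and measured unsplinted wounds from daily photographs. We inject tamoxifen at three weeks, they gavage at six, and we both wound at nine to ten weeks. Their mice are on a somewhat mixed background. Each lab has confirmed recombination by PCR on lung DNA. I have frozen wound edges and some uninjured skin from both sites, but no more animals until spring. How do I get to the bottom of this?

My best bet is that the two protocols delete differently in skin vessels. Lung PCR shows that some recombination occurred, but says little about its extent in skin. Pdgfb-iCreERT2 can be less effective in quiescent adult vessels and largely spares skin lymphatic capillaries, which Cdh5-CreERT2 targets. With a secreted factor, the remaining cells may supply enough.

Start by staining both sites' uninjured skin and wound edges together. Use RNAscope or BaseScope against the floxed exon, or a knockout-validated antibody, with CD31 and LYVE1 or PROX1. Score blood and lymphatic vessels separately, and use controls to see which cells normally make the factor. Residual blood vessel expression in their knockouts suggests incomplete deletion, while expression retained only in lymphatics suggests a lymphatic source. If the vessels match, add neurofilament and check the perineurium, the CD31-negative sheath around nerve bundles. Cdh5-CreERT2 recombines there too, so it becomes a candidate source if it makes your factor and loses it only in your line. If the tissue won't section, use ddPCR for the recombined allele, bearing in mind that endothelial content affects the result.

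Meanwhile, swap photographs, have one blinded person remeasure everything, and compare effect sizes with confidence intervals, testing the genotype by site interaction. With eight mice per group on a mixed background, their data may still be compatible with a two-day delay. Unsplinted wounds also close largely by contraction, so measure epithelial tongue length and vessel density where the sections allow.

If deletion matches and the discrepancy survives, timing comes next, since your mice lose the factor while their skin is still growing. Altered vessels in your uninjured knockouts would support that. Background and Cre toxicity remain possible, but need live animals to resolve.

For spring, run both drivers at one site, induced at three or six weeks by the same route, with treated littermates and Cre-only controls. Use splinted wounds in telogen skin, and power for a smaller effect than you first saw. If mice are limited, prioritize your driver at both ages. Arrange any transfer now, since mating to wounding takes about three months.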